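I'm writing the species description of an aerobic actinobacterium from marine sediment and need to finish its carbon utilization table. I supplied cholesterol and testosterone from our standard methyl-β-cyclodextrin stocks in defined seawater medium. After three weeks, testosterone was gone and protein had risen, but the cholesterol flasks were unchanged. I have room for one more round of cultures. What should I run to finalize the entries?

The usual course is to replicate those flasks and print a minus for cholesterol, but replication would also repeat any failure of delivery. Cyclodextrin working for testosterone does not show that it works for cholesterol, even in the same organism. Some cholesterol users need tyloxapol instead.

Spend the round on cholesterol at 0.5–1 mM in three arms: plain, with 0.5–1.5% methyl-β-cyclodextrin, and with 0.05–0.5% tyloxapol. Verify on a favourite substrate that those carrier doses permit growth.

Give each arm an inoculated control lacking cholesterol and a sterile control containing it. The protein excess over the first is your net growth. After whole-flask extraction, divide residual cholesterol by that in the second and subtract from one to obtain the fraction removed. Inspect the chromatograms for products too.

As this is your last round, run the same arms with an additional growth substrate, reporting any removal there separately.

Enter a plus if any unsupplemented arm reproducibly shows both growth and removal, and footnote the carrier. Otherwise write "not detected" and specify the conditions.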